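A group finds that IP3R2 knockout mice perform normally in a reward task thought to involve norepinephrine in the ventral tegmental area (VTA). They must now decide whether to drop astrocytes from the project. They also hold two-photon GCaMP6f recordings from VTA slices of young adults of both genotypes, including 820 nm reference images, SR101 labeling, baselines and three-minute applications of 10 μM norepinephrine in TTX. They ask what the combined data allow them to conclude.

Normal behavior argues against a role for a signal only if that signal was removed. The decision therefore depends on how much remains.

Norepinephrine activates α1 receptors, generating IP3, which opens calcium stores. Deleting IP3R2 removes one release channel, but VTA astrocytes probably have other IP3 receptors available. Write a soma's fluorescence as F(t) = F0[1 + r(t)], where F0 is resting brightness and r is the evoked response. A responder count asks only whether r exceeds noise. Large oscillations and a plateau one third as high can both pass, giving similar counts for very different signals. The analysis must recover r itself.

1. Select expressing, SR101-positive somata at 820 nm, where brightness is independent of calcium, so that selection does not depend on r.
2. Rearrange to r = (F − F0)/F0. Take F0 before the drug, because a sliding estimate would absorb a plateau.
3. Set onset where the whole field exceeds its baseline mean by two standard deviations. Use the next minute, before activity declines.
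4. Verify that wild-type somata exceed their baselines by four standard deviations. Nearly all can, but labs differ for unknown reasons, and even 40 μM can appear ineffective. Without a response, check hippocampal astrocytes and leave the knockouts uninterpreted.
5. Measure each soma's maximum r and its area, the sum of r multiplied by the frame interval. Inspect shape, but do not count peaks on plateaus.
6. Average by mouse and divide knockout values by wild-type values. Be prepared for most knockout somata to respond, keeping about a third of the height and half the area. These expectations have narrow support, so rely on the ratios actually obtained.

If a substantial response remains, it might be enough to sustain behavior, although bath application cannot establish what natural release does. The group cannot exclude astrocytes on this basis. Astrocyte-specific knockdown of the α1 receptor in the VTA would test their role more directly.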